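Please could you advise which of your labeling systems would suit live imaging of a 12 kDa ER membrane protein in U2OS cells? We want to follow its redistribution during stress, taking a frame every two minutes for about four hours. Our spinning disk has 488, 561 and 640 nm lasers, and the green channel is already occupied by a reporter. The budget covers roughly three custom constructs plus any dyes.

I'd choose HaloTag with JFX650 or JF646 ligand on the 640 nm line. Both are bright and well separated from green, and far-red light is gentle over 120 frames. However, Halo is 33 kDa, nearly three times your protein's size, so use the constructs to check its effect:

1. Make an N-terminal Halo fusion with a flexible linker of 10 to 15 residues, placed after any cleaved signal peptide.
2. Make the C-terminal equivalent. If the protein is tail-anchored or has a C-terminal retrieval motif, substitute an N-terminal SNAP-tag fusion (20 kDa), labeled with SiR-SNAP.
3. Make a small HA or ALFA-tagged version as a fixed-cell reference, and choose the live fusion that matches it before and after stress.

Keep expression low, preferably stable, since excess membrane protein can itself stress the ER. Label Halo with 100 to 200 nM ligand for 15 to 30 minutes, wash three times and allow 30 minutes for recovery. Start with 100 to 200 ms exposures at low power, with focus lock, 37°C and CO2, and run an unstressed control movie.

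Washing out the dye means you follow only existing protein. To include protein made during stress, leave about 20 nM ligand in the medium. For a dye-free alternative, mScarlet-I works at 561 nm, though it bleaches faster.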